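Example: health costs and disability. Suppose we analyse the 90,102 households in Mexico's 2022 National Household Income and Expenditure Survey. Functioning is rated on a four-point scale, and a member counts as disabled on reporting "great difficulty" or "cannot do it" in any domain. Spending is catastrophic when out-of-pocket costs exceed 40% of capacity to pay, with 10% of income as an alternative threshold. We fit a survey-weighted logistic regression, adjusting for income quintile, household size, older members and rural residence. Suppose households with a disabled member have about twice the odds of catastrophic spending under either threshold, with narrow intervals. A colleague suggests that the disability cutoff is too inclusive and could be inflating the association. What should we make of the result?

The cutoff takes only the top two levels of the four-point scale, leaving people with just some difficulty in the comparison group. This matches the standard Washington Group threshold and is a fairly strict definition.

For a loose cutoff to inflate the association, the people it wrongly admitted would need to be more prone to catastrophic spending than those with more severe disability. The reverse is much more likely, since care needs generally rise and earning capacity falls with severity. Admitting milder cases would tend to dilute the contrast, and restricting the definition to "cannot do it" would probably give a larger, less precise odds ratio. The colleague's objection therefore gives no reason to discount the estimate.

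The result stands. Mexican households with a disabled member have about twice the odds of catastrophic health spending as households of similar income, size, age composition and rural or urban residence. The narrow intervals make chance an implausible explanation, and agreement between the two thresholds shows that the finding does not hinge on one definition of catastrophic spending.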